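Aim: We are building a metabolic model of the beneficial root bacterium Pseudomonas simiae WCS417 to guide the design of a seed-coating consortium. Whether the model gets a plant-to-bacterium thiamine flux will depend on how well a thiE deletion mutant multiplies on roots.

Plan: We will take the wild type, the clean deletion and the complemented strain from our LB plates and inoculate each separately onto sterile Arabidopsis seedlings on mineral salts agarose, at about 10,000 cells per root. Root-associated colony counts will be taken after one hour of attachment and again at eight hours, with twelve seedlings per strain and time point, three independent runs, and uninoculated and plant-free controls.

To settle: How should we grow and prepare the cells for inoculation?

Our LB plates contain yeast extract, so the thiE mutant will come off them stocked with thiamine. Washing removes what is outside the cells, but leaves the thiamine pyrophosphate inside. Because that cofactor is reused, cells can share it among their descendants and keep dividing for several generations.

That matters because our counts are only seven hours apart, enough for perhaps three to five doublings. The mutant could match the wild type on its reserves, and we would then give the model a flux that the plant never supplied. Complementation would not expose this, since all three strains would grow. Nor would the plant-free control, because roots also provide the carbon. On mineral salts alone, even a well-stocked mutant should barely multiply.

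Other sources worry us less. Separate inoculation prevents the wild type from feeding the mutant, sterile seedlings exclude other microbes, and mineral salts agarose should contribute very little vitamin. Our small inoculum limits what dead cells could release, but does nothing to reduce the reserve in each living cell.

Depletion has its own cost, however. Thiamine is needed for central carbon metabolism, so prolonged starvation could leave the mutant slow to attach or recover, making a supplying root look barren. The one-hour count accounts for attachment differences but not for a long lag. We therefore want cells that have only just become limited, and we are fairly confident that a growth curve will locate that point better than a fixed number of washes or passages.

We will grow all three strains in defined glucose medium with a little thiamine, wash them, and transfer them to the same medium without it, diluting as needed to keep carbon plentiful. We will harvest when the mutant's growth clearly levels off relative to a supplemented parallel culture, with the other strains kept at a similar density. We will then wash in mineral salts and inoculate about 10,000 viable cells per root. As a check on each run, we will put the same mutant inoculum into glucose medium at low density with and without thiamine, and accept the run only if it multiplies appreciably within eight hours with thiamine and hardly at all without.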